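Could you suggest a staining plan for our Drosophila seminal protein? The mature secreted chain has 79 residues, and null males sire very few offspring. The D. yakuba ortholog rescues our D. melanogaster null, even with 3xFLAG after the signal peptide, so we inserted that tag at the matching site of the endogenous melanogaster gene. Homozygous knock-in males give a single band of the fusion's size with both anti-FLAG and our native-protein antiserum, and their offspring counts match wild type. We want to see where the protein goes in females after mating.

You can proceed with ordinary anti-FLAG staining of this stock. A tag position borrowed from an ortholog is a worry when the new fusion has not been tested for function, since a small protein can be inactivated and still be secreted. Your homozygous males make only the tagged form and have normal fertility, so that test has been passed. You need neither additional constructs nor a stand-in protein.

1. Mate knock-in males to wild-type virgin females and record when each mating ends.
2. Dissect female reproductive tracts immediately and at several later times, such as one, six and twenty-four hours.
3. Fix in 4% paraformaldehyde, permeabilize, block and stain with anti-FLAG and a nuclear dye.
4. Process females mated to untagged males in parallel to establish background. Use reproductive tracts from knock-in males as the positive control.
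5. Image the uterus, seminal receptacle and spermathecae with constant settings, using several females from independent crosses at each time.

Report the pattern as that of the functional, endogenously tagged protein, and show the fertility data alongside it.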